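How can something present leave no trace? Tumour cells in blood are recognised by staining the protein cytokeratin. Directly labelled antibodies, validated on cells with plenty of it, miss most cells with little. A brighter, two-layer stain recovers many of them.

Likewise, some hydrogenase complexes give no band when a gel is stained for activity under dilute hydrogen, yet appear under the pure gas, probably because their requirements differ. In each case, conditions adequate for easy targets conceal the harder ones.

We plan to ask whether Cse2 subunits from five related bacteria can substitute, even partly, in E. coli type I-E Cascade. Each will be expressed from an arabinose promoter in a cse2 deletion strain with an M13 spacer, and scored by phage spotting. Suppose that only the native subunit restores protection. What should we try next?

The assay's credentials come from the native complex alone, and success with a strong responder says little about the detection limit. Hybrid complexes, like dim cells or demanding hydrogenases, could work below that limit. We would then infer strict incompatibility where there is partial function.

Weakened interference can be wholly invisible in plaques, probably because the many rounds of infection mask it. There is no stain to brighten here, so the next step is another readout, plasmid transformation.

Induce the cells before making them competent, and electroporate three independent batches with about 10 ng of empty, target or escape-mutant plasmid. Include native Cse2, no-spacer and uncomplemented strains, and check sensitivity with a known weakened variant, since the supporting evidence is limited. The escape plasmid should match the empty one. Credit a foreign subunit if it reproducibly lowers target transformation below that of the uncomplemented strain.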